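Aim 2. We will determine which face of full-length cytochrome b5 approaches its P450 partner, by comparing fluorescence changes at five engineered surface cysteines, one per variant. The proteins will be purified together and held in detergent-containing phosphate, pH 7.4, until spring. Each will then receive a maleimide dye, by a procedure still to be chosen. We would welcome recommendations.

Review. This aim rests on a chemical step making exactly one change. When such steps are forced, other vulnerable groups react, yielding close relatives that routine checks miss. Chemists meet this when heating amino esters with base to join them: the product can contain stereoisomers of identical mass, probably because the base also removes protons at stereocenters.

Likewise, dye on a lysine adds the same mass as dye on the cysteine. Extended labeling produces such probes, and they can still respond to binding. A variant might therefore appear to mark the interface because of dye located elsewhere.

The procedure should reflect an empirical quirk of b5: some cysteine variants form disulfide dimers that resist TCEP. I recommend treating each with 10 mM DTT for 30 minutes and requiring essentially pure monomer on a nonreducing gel. The applicants should then desalt thoroughly and label without delay, using a fivefold dye excess for two hours at room temperature. They should also budget for peptide mapping by tandem mass spectrometry to verify all five sites.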